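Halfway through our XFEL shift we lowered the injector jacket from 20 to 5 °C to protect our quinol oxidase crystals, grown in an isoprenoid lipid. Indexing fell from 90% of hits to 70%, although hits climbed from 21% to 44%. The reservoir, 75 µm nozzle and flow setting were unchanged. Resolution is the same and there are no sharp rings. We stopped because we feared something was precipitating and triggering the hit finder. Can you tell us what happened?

Most likely you were hitting more crystals per shot because the colder, stiffer stream extruded wider and formed lumps under the pulses instead of breaking off. Poisson statistics predict that 89% of hits are single crystals at a 21% hit rate and 74% at 44%, closely matching your indexing. With no rings, precipitation is unlikely, and your indexed yield actually rose from 19% to 31% of shots.

1. Open twenty unindexed hits to confirm overlapping lattices, then reprocess with multi-lattice indexing (--multi in CrystFEL).
2. Compare stream width and diffuse background before and after cooling. Both should have risen. Average dozens of widths with the beam on, since lumps come and go.
3. If the failures are single lattices, redetermine the cell at 5 °C.

Keep the data and resume at 5 °C. If overlaps come to dominate, increase the sheath gas slightly or dilute up to twofold with blank mesophase. Diluting now would cost indexed frames, since single-crystal yield should peak near 63% hits.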